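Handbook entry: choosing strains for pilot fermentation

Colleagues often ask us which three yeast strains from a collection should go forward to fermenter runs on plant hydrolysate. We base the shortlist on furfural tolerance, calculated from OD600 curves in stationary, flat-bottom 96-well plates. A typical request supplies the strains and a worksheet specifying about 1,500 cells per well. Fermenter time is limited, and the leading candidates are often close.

1. Replace the worksheet's inoculum with log-phase cells near cuvette OD600 0.01 in 200 µL. Sparse cells settle into separate colonies whose positions sway readings, despite small counting error.
2. Test neighboring densities in at least four wells each, because readers differ. Adopt the lowest with coinciding curves and continuous lawns.
3. Check well bottoms after a day, including furfural wells that grew, because those determine the ranking.
4. Rerun speckled cultures with more cells before shortlisting. Otherwise, chance colony placement could decide which strain reaches the fermenter.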